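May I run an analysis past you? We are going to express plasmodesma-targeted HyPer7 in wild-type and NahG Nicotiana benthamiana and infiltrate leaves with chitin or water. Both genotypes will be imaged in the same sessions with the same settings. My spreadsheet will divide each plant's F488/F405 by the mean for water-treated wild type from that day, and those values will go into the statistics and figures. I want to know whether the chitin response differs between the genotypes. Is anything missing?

HyPer7 is commonly calibrated against a DTT minimum, which goes wrong at NahG plasmodesmata because DTT raises the ratio there and makes oxidation look too low. Your values, however, are divided by wild-type mock. No DTT reading enters them, so that problem cannot affect your comparison and the analysis can stay as it is.

Image chitin-treated and water-treated leaves at the same interval after infiltration. Subtract background in both channels, calculate F488/F405 for each plasmodesmal region, and average the regions to give one value per plant and treatment. Then divide by that day's wild-type water mean, exactly as your spreadsheet does. The shared denominator preserves any resting difference between genotypes as well as their responses.

Fit a model with genotype, treatment and their interaction, accounting for imaging day and for plant if each receives both treatments. Plot all four groups as HyPer7 ratio relative to wild-type mock, and use the interaction estimate and its confidence interval to decide whether NahG changes the response to chitin.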